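Test each tagged ortholog for function

When two orthologs rescue the same mutant, it is tempting to copy a working tag design from one to the other. That inference is unsafe. In small secreted fungal proteins, the same tag at the same position can spare one ortholog and inactivate the other. Taking expression and localization as evidence of function is also unsafe, because an inactive fusion can reach the same compartment as the native protein.

Test every fusion by complementation, which detects failure but does not repair it. Assay about three independent lines beside the untagged complement, the mutant with empty vector and the wild type. Keep the signal peptide, regulatory sequences and host strain matched across constructs.

For localization, one workable approach is to use a functional tagged ortholog as a surrogate. Image it beside an untagged control, and compare its compartment with that of the untagged native protein by fractionation and western blotting with compartment markers. An antibody that recognizes only denatured protein can serve for the blot. Agreement supports the compartment, but not finer patterns such as puncta.

Why tolerance differs is unknown. Terminal packing, surface charge and processing are possible explanations. Alternatively, an apparently tolerant ortholog might shed its tag from some molecules, so that untagged protein supplies the activity while imaging follows inactive protein. Comparing with the native protein is useful whichever explanation is right.

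If a fusion fails to rescue, check that it reaches the culture supernatant about as well as the untagged protein, and address expression if it is scarce. When well-secreted protein fails to rescue, the first thing to try is another tag, position or ortholog.

The difference is established for one pair of Cbp1 orthologs of about 55% identity, expressed in Histoplasma G217B and scored for mouse macrophage lysis. There, N-terminal 3xFLAG spares the Paracoccidioides Pb03 protein and inactivates the Histoplasma protein. The Histoplasma protein keeps partial activity with a single Strep tag at the same position, so one failed tag does not rule out a site. For other positions, linkers, closer relatives and other protein families, assume that tolerance is unknown and allow for complete failure in your plans.

By default, treat every new fusion as untested, and show that it rescues beside the untagged protein before building experiments on it.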